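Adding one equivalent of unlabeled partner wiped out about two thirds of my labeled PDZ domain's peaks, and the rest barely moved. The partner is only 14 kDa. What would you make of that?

They almost certainly bind, and my first bet is intermediate exchange, which is common at the micromolar affinities typical of PDZ domains. A simple 1:1 complex would be about 25 kDa, which should be broader but still visible. However, two thirds is more than a binding groove alone would usually account for, so the other serious possibility is that the complex is much larger than you think, because the partner oligomerizes or the pair aggregates.

Look first at which peaks survived. If they include well dispersed core residues, and the losses center on the groove between the second strand and second helix, that favors exchange. If they're mostly termini and side chain amides, with backbone peaks crowded around 8 to 8.5 ppm, the whole domain is tumbling slowly and you're seeing only its flexible parts. Check for haze and measure the pH as well, since precipitation or a buffer mismatch would confuse either reading.

Next, dialyze both proteins into the same buffer and titrate about 100 µM PDZ with 0, 0.1, 0.25, 0.5, 1, 2 and 4 equivalents. Exchange broadening should ease as you saturate, with peaks returning at new positions, whereas a large complex stays invisible. Plot intensity ratios by residue at the early points, because the first peaks to fade give you the best map of the interface.

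If it's exchange, work with excess partner and try raising the temperature by 10 °C or changing field. If the peaks don't return, run size exclusion with light scattering on the partner alone and on the mixture. For nonspecific association, lower the concentration and try 150 to 300 mM salt. For a well defined large complex, use TROSY with deuterated PDZ.

A useful fallback is a peptide of the partner's last eight to ten residues, with a free carboxylate, provided it binds through its C terminus. That gives you the site and an affinity without the size problem, and ITC can confirm the stoichiometry with the whole partner.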